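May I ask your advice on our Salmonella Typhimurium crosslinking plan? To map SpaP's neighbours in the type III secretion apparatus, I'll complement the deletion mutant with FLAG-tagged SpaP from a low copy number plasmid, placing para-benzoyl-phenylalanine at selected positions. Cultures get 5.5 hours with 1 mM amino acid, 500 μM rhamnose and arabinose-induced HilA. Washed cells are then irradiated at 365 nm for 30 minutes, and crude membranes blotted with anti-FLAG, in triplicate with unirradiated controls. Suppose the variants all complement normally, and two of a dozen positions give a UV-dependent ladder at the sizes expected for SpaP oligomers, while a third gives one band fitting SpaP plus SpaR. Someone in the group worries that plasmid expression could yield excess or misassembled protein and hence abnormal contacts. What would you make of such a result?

I start with a newly made SpaP molecule. It reaches full length only if the amber codon is suppressed, enters the inner membrane, and has hours to meet partners induced by HilA. Could much of it be left over and clump? Normal complementation shows that some works, without proving that all does. Still, a low copy plasmid, incomplete suppression and no competing chromosomal SpaP all argue against a large surplus. Misassembled protein would also have to give discrete products at just a few positions, whereas I would expect aggregates to crosslink at many sites and smear. The pattern fits the known architecture too, in which five SpaP subunits pack against one SpaR.

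Next the molecule sits through washing and half an hour of UV. The cells may lose energy and stop secreting, but this is a stable structural core that doesn't need ongoing secretion to hold together. Provided the suspension doesn't heat appreciably, I expect its neighbours to stay put. Benzophenone reacts only at very short range, and the links form before membranes are isolated, so extraction cannot create them.

I would read the two ladders as real SpaP–SpaP contacts and the third position as a probable SpaP–SpaR contact, with an expression artefact unlikely. Because membrane proteins migrate anomalously, I would confirm that partner by tagging SpaR or showing that the band disappears without it. I wouldn't infer exact stoichiometry from the rungs, or absence of contact from the nine silent positions.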